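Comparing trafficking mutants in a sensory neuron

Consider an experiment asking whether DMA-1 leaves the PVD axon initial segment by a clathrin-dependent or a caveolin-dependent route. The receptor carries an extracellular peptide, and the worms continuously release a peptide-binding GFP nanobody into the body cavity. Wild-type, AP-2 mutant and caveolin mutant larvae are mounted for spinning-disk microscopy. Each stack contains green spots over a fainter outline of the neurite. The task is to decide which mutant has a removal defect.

Green fluorescence in this experiment records a history of surface exposure. Nanobody enters with DMA-1, and continuous uptake can maintain a large fluorescent store despite acidification and proteolysis. Looking for the brightest mutant is therefore misleading. Expect loss of the relevant route, which for DMA-1 depends on AP-2, to give a dimmer neuron with fewer spots.

At steady state, total signal equals S(1 + kT), where S is surface fluorescence, k the internalization rate constant and T the effective lifetime of internal fluorescence. Abolishing uptake lowers the total unless S increases at least (1 + kT)-fold.

1. Validate the label. Show that green requires the extracellular peptide, and add a cytoplasmic red tag. Red-only spots suggest biosynthetic carriers. Two-color spots contain receptor that is or was exposed.
2. Identify the dominant wild-type pool. This step determines how every genotype is interpreted. Compare integrated punctate and diffuse green, then photobleach each pool of directly tagged DMA-1. Lateral diffusion restores surface signal, whereas isolated vesicles recover poorly. Use AP-2 and RAB-7 overlap to distinguish immobile surface clusters from late endosomes.
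3. Report total green and puncta per micron separately. A fall in both suggests reduced uptake and does not establish surface loss.
4. Shift temperature-sensitive dynamin mutants and controls together, counting axonal and dendritic puncta separately. Disappearance supports an endocytic origin, but evidence on this response is mixed and largely qualitative. If spots remain, verify the block and test their origin through dual labeling, endosome markers and AP-2 loss.
5. Exclude other sources of dimming by checking nanobody secretion, red expression and retention in the soma.
6. Examine localization with a direct endogenous tag, because excess receptor can itself be misplaced.

Internal dominance remains an inference from this one receptor and neuron, so measure the effect size. Predominantly surface signals, pHluorin tags and cold surface labeling may instead brighten after a block.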